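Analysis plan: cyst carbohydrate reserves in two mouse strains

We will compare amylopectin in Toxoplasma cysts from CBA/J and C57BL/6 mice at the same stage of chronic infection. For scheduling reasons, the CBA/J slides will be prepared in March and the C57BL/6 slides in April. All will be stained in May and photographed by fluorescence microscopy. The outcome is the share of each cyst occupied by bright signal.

Both sets of slides will wait weeks for staining, which makes preservation part of the measurement. All will therefore be fixed in 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes and held in PBS at 4 °C.

We will not fix and bank them in methanol at −20 °C. That precaution suits soluble glycogen, whereas amylopectin is water-insoluble. Here it lowers fluorescence, so a strain difference might keep its direction while both groups appeared depleted. Any slide fixed differently will be excluded from pooled intensities.

Storage time coincides with mouse strain, and the safe limit in PBS is unknown. We will therefore compare short and two-month storage using one divided preparation before attributing a difference to the host.

After periodic acid–Schiff staining, we will image central sections of about 30 random cysts per strain at one nonsaturating exposure. Initial 8-bit cutoffs of 10, 25 and 50 will be adjusted to the histograms and locked. Each bin's count will be divided by total cyst pixels. An amyloglucosidase-digested slide should lose most signal relative to its buffer-only partner.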